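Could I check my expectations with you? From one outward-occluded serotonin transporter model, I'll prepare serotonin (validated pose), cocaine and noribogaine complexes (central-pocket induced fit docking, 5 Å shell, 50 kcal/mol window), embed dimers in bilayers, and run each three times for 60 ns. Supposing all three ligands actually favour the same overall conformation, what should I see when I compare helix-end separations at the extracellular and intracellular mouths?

All three complexes come from one model, so the only step that could make the proteins differ beforehand is the induced fit docking. Could that build in a difference that you'd later mistake for a ligand effect? It would have to move the helix ends, or strain the pocket enough to push them apart during the runs. Your refinement covers residues within 5 Å of the ligand, mostly repacking side chains with small backbone adjustments, while the mouths lie roughly 15 to 20 Å away and stay where they were. The 50 kcal/mol window sounds generous, but it only governs which poses are retained, without freeing any more of the protein. Small local strains should then largely relax within the first few nanoseconds. So for your measurements, the three systems start essentially alike.

From there, if the ligands favour the same conformation, nothing drives them systematically apart. They may all shift together as the model settles into the bilayer, and individual runs or protomers will wander, perhaps by roughly 1 to 2 Å. I'd drop the initial settling period and compare run averages, since successive frames aren't independent.

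You should see overlapping distributions of separations at both the extracellular and intracellular mouths, with differences between serotonin, cocaine and noribogaine comparable to those among repeats of one ligand, and no reproducible ordering.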